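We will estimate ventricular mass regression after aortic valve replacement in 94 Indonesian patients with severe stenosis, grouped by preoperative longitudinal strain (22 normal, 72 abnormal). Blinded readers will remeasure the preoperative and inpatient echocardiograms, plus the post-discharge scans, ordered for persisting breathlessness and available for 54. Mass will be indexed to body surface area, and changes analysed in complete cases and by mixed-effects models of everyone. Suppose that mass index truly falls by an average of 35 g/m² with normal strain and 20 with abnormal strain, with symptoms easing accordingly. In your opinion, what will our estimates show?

Let's imagine that our estimates turn out wrong, although the readers agreed and both analyses matched. Working backwards, we reach a step neither check can see, which is the decision to order a scan. Patients whose mass regresses well feel better and go unscanned, so our 54 are enriched for poor responders.

How much could that matter? We are missing 40 of 94, or 43%. If, as a rough illustration, they regress by 15 g/m² more than those scanned, we understate the overall fall by about 6 g/m². With symptoms tracking regression, a bias of that order is plausible. Selection is probably also stronger in the normal-strain group, where only a handful of atypical patients may stay breathless.

Could the mixed model rescue us? It assumes that the observed data account for who goes missing. But the inpatient scans precede most remodelling, so they say little about the later improvement that determines scanning. The model learns its late trajectory from the same breathless patients and largely repeats their bias.

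We should expect both analyses to show falls smaller than 35 and 20 g/m². The true 15 g/m² gap will probably narrow too, and may be lost in noise, although that direction is less certain. To recover the cohort's regression, we need scans at a set interval regardless of symptoms, or a recall of the unscanned patients. Failing that, we should report the results as describing persistently symptomatic patients, with sensitivity analyses assigning greater regression to those missing.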